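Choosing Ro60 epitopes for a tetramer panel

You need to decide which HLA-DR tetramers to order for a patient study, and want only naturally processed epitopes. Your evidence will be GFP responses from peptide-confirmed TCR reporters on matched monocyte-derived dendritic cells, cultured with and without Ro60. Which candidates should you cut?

Each reading combines responses to added antigen and to whatever the presenters already display. Unloaded dendritic cells can strongly trigger a Ro60 reporter, so cutting every candidate without a rise risks losing useful tetramers.

Test monocytes or PBMCs too, with and without Ro60 immune complexes. Keep candidates whose high baseline disappears with anti-HLA-DR, although this doesn't prove that the ligand is Ro60. Order tetramers for epitopes giving a blockable rise over controls on otherwise quiet presenters. Where no presenter is quiet, reserve the candidate and retest with a different matched donor.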